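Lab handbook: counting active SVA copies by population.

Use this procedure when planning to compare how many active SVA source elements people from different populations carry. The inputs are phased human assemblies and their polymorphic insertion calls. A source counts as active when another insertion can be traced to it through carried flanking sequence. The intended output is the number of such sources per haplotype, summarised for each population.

1. Retain extra non-poly(A) 3′ sequence within each insertion's target-site duplications (TSDs). Transductions reach down to 9 bp, so a 30 bp floor loses some.
2. Align short segments against candidate sources and their flanks. Finding the source's TSD in the segment confirms the link.
3. Keep segments with several hits, since real transductions can have them. Filter by percent identity.
4. Exclude as origins hits followed by poly(A) or enclosed with an SVA in one TSD pair. These are copies, though possibly immediate sources.
5. Because the short calls' error rate is unmeasured, tabulate every population both with and without them.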